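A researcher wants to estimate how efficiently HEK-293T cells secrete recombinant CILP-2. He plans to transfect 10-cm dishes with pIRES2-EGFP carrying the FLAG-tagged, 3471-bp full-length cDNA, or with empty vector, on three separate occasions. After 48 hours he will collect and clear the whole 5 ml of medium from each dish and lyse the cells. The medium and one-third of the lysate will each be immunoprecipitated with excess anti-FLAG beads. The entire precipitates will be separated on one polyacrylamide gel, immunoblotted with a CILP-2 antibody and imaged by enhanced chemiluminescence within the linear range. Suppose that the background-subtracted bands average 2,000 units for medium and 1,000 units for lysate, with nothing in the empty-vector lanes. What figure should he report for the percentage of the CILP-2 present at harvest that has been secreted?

I first need both bands on a whole-dish basis. All the medium was precipitated, giving 2,000 units, but only a third of the lysate was used, so the cells contained 3,000 units. Excess beads and linear imaging on one blot make it reasonable to add these, for a total of 5,000.

Could the medium signal have leaked from cells damaged by transfection? To explain all of it, cells holding about 40% of the protein would have had to release their contents, which would be a conspicuously unhealthy culture. HEK-293T cells usually tolerate transfection well, clearing removes detached cells, and CILP-2 has a signal peptide that directs it into the secretory pathway. If roughly 5% of expressing cells lysed, they would contribute about 160 units and shift the result by only about three percentage points. A lactate dehydrogenase measurement could confirm that, but I see no reason to expect leakage to dominate.

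I also wonder whether some secreted CILP-2, being a matrix protein, stays on the cell layer and is counted in the lysate. These cells make little matrix, and even a tenth of the lysate signal would move the answer by only six points, in the opposite direction.

He should report about 40%, calculated as 2,000 divided by 5,000, and describe it as the share of recovered CILP-2 found in the medium at 48 hours.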